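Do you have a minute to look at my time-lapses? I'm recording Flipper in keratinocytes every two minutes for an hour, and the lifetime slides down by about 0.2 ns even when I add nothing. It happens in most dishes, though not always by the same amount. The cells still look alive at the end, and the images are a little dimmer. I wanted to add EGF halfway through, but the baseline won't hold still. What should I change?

My best bet is cumulative light exposure, given the dimming, followed by probe internalisation. To distinguish them, image one field normally and a distant field only at the start and end.

1. If only the repeatedly imaged field drifts, halve the power and image every five minutes, pooling membrane pixels.
2. If both drift and bright vesicles appear, mask only the plasma membrane and shorten the recording.
3. If both drift without vesicles, check temperature, evaporation and focus. Adhered membrane on glass can read about 0.25 ns shorter than free membrane, so focus sinking towards the coverslip can lower the lifetime. Equilibrate for 30 minutes, humidify and use focus lock.

For EGF, try a ten-minute baseline and 20 minutes afterwards, with a matched vehicle dish. EGF itself stimulates endocytosis, so keep the membrane mask. If drift persists, compare separate EGF and vehicle dishes at fixed times after staining.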